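Long DNA that has been marked with random C-to-T patterns by TET2/APOBEC conversion amplifies poorly or not at all with standard dNTPs, yet amplifies efficiently when the PCR includes 5-methyl-dCTP. This rests on a passing observation at one human region of about 10 kb, and the size of the gain isn't established. It matters when you mark long molecules for assembly or phasing. The pattern is already fixed after conversion, so it is natural to drop the methylated nucleotide, and then to blame a failed PCR on damaged template.

Why the additive helps is unknown. It isn't established whether a better-tuned ordinary PCR would do as well.

Bisulfite marking is workable to about 5 kb. For 10 kb, a workable route uses 5-methyl-dCTP at two separate stages:

1. Copy the target by PCR with a 1:1 mixture of dCTP and 5-methyl-dCTP, which leaves about 40–60% of cytosines methylated at random. Reserve an unconverted aliquot to sequence, so that you can restore the original bases later.
2. Protect the methylated bases with TET2, and deaminate the rest completely with APOBEC.
3. Amplify with 5-methyl-dCTP in the nucleotide mixture again. Use nested primers whose sites largely resist conversion on one strand, and a long-range polymerase that reads uracil and accepts the modified nucleotide. Methylcytosine pairs with G just as cytosine does, so the pattern is preserved.

The 1:1 ratio belongs to the first copying step. The best ratio for the PCR after conversion isn't established, so treat 1:1 only as a first thing to try there.

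Before committing your samples, split one converted sample between reactions with and without the additive. Match total cytosine nucleotide, magnesium and cycling, and compare the full-length bands on a gel.

The benefit isn't established for other loci, shorter templates or bisulfite-treated DNA, so run the comparison in those cases too. The additive's effect on fidelity is also open, and the product carries artificial methylation, which matters for any methylation-sensitive step downstream.

For long TET2/APOBEC-converted templates, include 5-methyl-dCTP in the PCR after conversion. Keep it if it gives more full-length product, and omit it if standard dNTPs work at least as well. If neither reaction works, check the template's integrity, the primers and the polymerase.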